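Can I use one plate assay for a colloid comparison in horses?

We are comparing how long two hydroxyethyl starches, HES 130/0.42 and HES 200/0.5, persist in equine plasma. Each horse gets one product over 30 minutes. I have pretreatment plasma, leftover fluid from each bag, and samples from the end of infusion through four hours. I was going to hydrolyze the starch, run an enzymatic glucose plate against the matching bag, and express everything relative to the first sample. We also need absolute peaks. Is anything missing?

You need a total-glucose measurement as well. Your plate detects only glucose units without hydroxyethyl groups. The fraction carrying those groups, called the degree of substitution (DS), increases in circulation, probably because lightly substituted starch is broken down and removed first.

Crucially, this starts with the infusion. For 130/0.42 in pigs, most of the increase is over by the end of a half-hour dose, and total-glucose results sit some 15–30% above enzymatic ones from then until four hours. Dividing by your first sample would hide much of that error while leaving your absolute peaks wrong.

Here is what I would do.

1. Digest each plasma sample with hot alkali, precipitate the HES with ethanol, hydrolyze it with acid, and neutralize. Give both products' standards the same treatment.
2. Assay each hydrolysate enzymatically for unsubstituted glucose, U, and with o-toluidine for total glucose, T.
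3. For each bag, compare U/T with 1 − DS₀, where DS₀ is the starting substitution. Your labels imply about 0.58 and 0.50.
4. Spike ice-cold pretreatment plasma with each product and work it up immediately. The two HES results should agree here. Do not force agreement at the end of infusion, since that would erase a real difference.
5. Report o-toluidine HES concentrations, calibrated against the matching bag, for the peak and all later times.
6. Compute DS = 1 − U/T from the glucose values before converting them to HES. The o-toluidine to enzymatic concentration ratio equals (1 − DS₀)/(1 − DS), though this restates the same measurements and cannot validate them.
7. For each product and dose, test bag versus first sample, then test later drift separately. To see the onset, draw blood during future infusions.

Agreement in spikes alongside disagreement after dosing supports a changed polymer. The pig figures have a narrow basis and may not hold for horses or 200/0.5, so let your paired measurements establish the size and timing.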